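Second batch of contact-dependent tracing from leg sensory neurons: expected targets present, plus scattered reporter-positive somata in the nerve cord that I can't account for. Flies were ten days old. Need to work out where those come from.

My best bet is ligand-independent receptor activation, with reporter building up over ten days. The quickest test is to image siblings lacking the driver or ligand, matched for age, temperature and settings, about ten cords each. If they have similar scattered somata, I'll compare flies at two, five and ten days and use the earliest age with reliable targets. Reporter-only flies will show whether I need a quieter reporter or a weaker receptor insertion.

If those controls are clean, the next suspect is driver expression in the cord, possibly only during development. I'll stain for ligand and cross the driver to a membrane reporter and a lineage tracer. Central expression would call for a tighter driver or, with GAL4, adult-only induction using GAL80ts, rearing at 18°C and shifting to 29°C after eclosion. Labeling only when the ligand transgene is present, even without the driver, would mean that transgene leaks.

The remaining possibilities are incidental contacts and real partners I hadn't expected. I'll costain for Elav and Repo to pick out glia, then follow the neurites, because soma position says little about where contact occurs. Neurons that recur across animals and enter the sensory arbor are worth checking in the FANC or MANC connectome. If they aren't partners and I'm using synNotch, I'll try a synaptobrevin or syndecan ligand, since fusions such as neurexin can signal at nonsynaptic contacts even when their staining looks synaptic. That varies between labs and may not hold in the cord, so I'll check that known non-partners stay unlabeled.

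Until that's settled, I'll count only reproducible cells absent from controls, and check whether batch one was younger or reared cooler.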